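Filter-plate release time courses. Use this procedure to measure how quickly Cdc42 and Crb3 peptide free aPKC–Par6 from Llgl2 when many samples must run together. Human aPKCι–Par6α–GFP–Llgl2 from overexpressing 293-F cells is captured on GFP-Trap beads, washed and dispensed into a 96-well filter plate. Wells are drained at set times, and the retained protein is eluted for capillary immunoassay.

1. Preload at 16 °C with 10 µM ADP in buffer containing 10 mM MgCl2. Otherwise, ATP alone frees about 80% of aPKC–Par6 within minutes, masking regulation.
2. Add 100 µM ATP, 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, because efficient release now requires ATP and regulators together.
3. Include ATP-only wells to confirm suppression.
4. Sample through 15 minutes, when regulated release should be about complete.
5. Accept the plate if ATP-only wells retain most complex and regulator wells lose it. If both empty quickly, titrate ADP or loading time.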